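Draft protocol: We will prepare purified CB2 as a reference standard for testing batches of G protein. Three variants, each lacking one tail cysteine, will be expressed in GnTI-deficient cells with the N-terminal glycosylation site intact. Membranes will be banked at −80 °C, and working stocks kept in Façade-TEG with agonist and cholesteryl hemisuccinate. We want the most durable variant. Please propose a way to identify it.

Comments: The host's short glycans might seem a liability, but you keep the attachment site, and short glycans stabilize CB2 about as well as complex ones.

Notice instead that the product passes through two physical states. Durability in one needn't predict durability in the other, since each stresses a protein differently. Testing the banked membranes could favour a standard that fades in detergent, making good G protein look defective.

CB2 without its palmitoylated cysteine seems sound until purified, when it becomes much less stable. A neighbouring mutant seems weak in membranes but is close to wild type after purification. Choose as follows.

1. Purify wild type and all functional variants into the same working buffer.
2. Heat at 40–42 °C, chill timed aliquots, and compare background-subtracted activity as a fraction of its starting value.
3. Digest with trypsin or chymotrypsin, without reduction or alkylation, and search tandem mass spectra for cysteine plus 238.23 Da.
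4. Adopt the slowest-decaying variant that preserves this residue, and verify it over the intended storage period.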